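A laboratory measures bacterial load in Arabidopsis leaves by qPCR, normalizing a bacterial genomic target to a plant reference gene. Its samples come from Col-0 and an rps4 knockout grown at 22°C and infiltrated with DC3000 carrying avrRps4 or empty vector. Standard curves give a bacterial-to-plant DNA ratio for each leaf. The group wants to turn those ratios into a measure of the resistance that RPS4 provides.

Let L be the mean log10 DNA ratio. Empty-vector samples reflect growth under basal defense, so effector-triggered protection is P = L(empty vector) − L(avrRps4).

At temperature T, wild type has protection W(T), from RPS4 and any backups together. The knockout has only backup protection, B(T). The measurable contribution is therefore C(T) = W(T) − B(T).

C approaches zero either when the backup suffices or when all resistance fails. In Columbia, the first can happen at 22°C, partly through the accession's SNC1 gene, and the second at 28°C. Near 24°C, B can vanish while W stays large. Reading DNA in place of colonies changes none of this, because the compensation occurs in the plant.

It follows that you should grow and infect another set at 24°C, logging leaf-height temperature and matching light and humidity. Verify that W remains substantial, calculate C separately at each temperature, and repeat independently. Using only the 22°C samples could make an important receptor appear useless. This pattern has not held uniformly across laboratories, so establish it in your own chambers.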